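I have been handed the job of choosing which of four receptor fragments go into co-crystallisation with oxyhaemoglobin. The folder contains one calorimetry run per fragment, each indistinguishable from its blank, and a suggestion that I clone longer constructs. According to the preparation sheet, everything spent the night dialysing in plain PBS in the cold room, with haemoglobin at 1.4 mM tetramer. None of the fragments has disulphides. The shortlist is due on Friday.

I can't discard any fragment yet. Oxyhaemoglobin that concentrated can lose binding overnight without reductant, probably through oxidative damage, so longer constructs might fail identically. I'll dialyse fresh proteins overnight at 4 °C in PBS with fresh 1 mM β-mercaptoethanol, repeat the titrations and subtract a haemoglobin-into-dialysate blank. Spiking the old tubes may not undo anything. The evidence for this precaution is thin, so I'll also test a known binder against both haemoglobin stocks. If only the protected stock binds, handling was at fault. My shortlist will come from the new runs.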